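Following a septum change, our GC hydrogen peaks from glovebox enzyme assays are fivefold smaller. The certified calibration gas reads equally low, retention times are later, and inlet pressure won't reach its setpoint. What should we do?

You almost certainly have a leak at the inlet. Escaping gas explains the low pressure, late peaks and lost signal, and the equally low standard shows that your enzyme isn't the cause.

Cool the inlet and oven, and switch off the TCD filament, if you use one, before interrupting the carrier. Depressurize, then fit a fresh septum of the correct size, checking for fragments of the old one and a cross-threaded nut. Tighten only as the manual specifies, because overtightening causes coring and further leaks.

Restore the flow and check with an electronic leak detector or the instrument's pressure decay test, avoiding soap solution. If it still leaks, replace the liner O-ring, if fitted, then check the column nut and ferrule, which are easily disturbed. If everything is tight but pressure stays low, check the cylinder and regulator, and that the total flow setting is adequate, before requesting service on the pressure controller.

Once pressure holds, purge for 15 to 30 minutes before heating or turning on the filament. Inject the standard three times, looking for the original retention time and areas agreeing within about 5%, then recalibrate. A molecular sieve column may need reconditioning if separation remains poor.

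Repeat the affected assays rather than scaling them up, since leak losses vary between injections. Inspect your needle too, as a burr will quickly ruin the new septum.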